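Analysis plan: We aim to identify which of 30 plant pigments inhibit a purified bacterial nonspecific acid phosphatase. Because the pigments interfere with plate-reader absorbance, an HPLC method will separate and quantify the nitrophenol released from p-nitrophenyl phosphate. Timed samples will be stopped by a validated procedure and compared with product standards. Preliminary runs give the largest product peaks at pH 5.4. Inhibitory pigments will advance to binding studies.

Each pigment will be assessed at 100 µM at both pH 5.4 and pH 8, in phosphate-free buffers with matched additives. Selecting only the condition with the largest peaks could exclude real inhibitors, since a ligand can accelerate the enzyme in acid and inhibit it in mild alkali. Chromatography removes colour interference but leaves this risk intact.

Rates will be slopes of product concentration against time within the linear range. Slow reactions will receive longer incubations. For each pH, we will calculate R = (pigment rate − its enzyme-free blank rate)/(vehicle rate − its enzyme-free blank rate).

A pigment will advance if R is reproducibly below one, beyond control scatter, at either pH. Ratios will never be pooled across pH. Stimulation will trigger a dose series in both conditions and a check of the protein construct.

Hits will be confirmed by varying substrate and inhibitor at the inhibitory pH and repeating in another buffer, with Km measured at each pH. Support for reversal is narrow, so we will report both ratios without assuming its frequency or inferring a crossover pH.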